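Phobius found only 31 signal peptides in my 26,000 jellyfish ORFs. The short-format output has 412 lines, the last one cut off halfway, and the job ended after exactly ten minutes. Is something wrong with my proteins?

Your proteins are probably fine. A half-written last line and a stop at exactly ten minutes almost certainly mean the job hit a time limit. Short format gives one line per protein, so you have results for only about 410 sequences, and 31 of those is roughly 7.5%, a reasonable proportion with signal peptides.

Check the job log for a timeout message. On Slurm, running sacct with -j and your job ID should show TIMEOUT. At the observed rate, all 26,000 would take about ten and a half hours, so the simplest fix is to resubmit with 16 hours requested. If you ran it on a login node or through a web service, move it to a batch queue or a local machine.

For a faster result, split the FASTA into 26 files of 1,000 sequences with seqkit split2 and run a job array, allowing an hour each and writing separate outputs. Strip any trailing stop asterisks first, since these can upset prediction tools.

When it finishes, check that every input ID has a result before counting. Something around 2,000 signal peptides would be unsurprising, though the first 410 may not be representative, and ORFs missing their N-termini will pull the total down.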